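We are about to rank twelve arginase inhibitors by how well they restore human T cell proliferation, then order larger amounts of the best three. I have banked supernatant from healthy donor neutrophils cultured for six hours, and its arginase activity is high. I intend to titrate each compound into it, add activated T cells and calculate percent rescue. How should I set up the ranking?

A quick ranking would score rescue where there is probably no suppression. Six-hour supernatant should boost proliferation despite its arginase, because a small stimulatory factor emerges within minutes, while arginine depletion needs 48 to 72 hours to prevail.

Condition fresh medium (150 µM arginine, dialyzed serum) for 72 hours at 2.5 million neutrophils/ml, with each compound dose or vehicle present throughout. Timing evidence is limited, so first verify that vehicle supernatant suppresses relative to activated medium controls. Include compound-only wells, then rank by the concentration giving half-maximal recovery, allowing plateaus well above control.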